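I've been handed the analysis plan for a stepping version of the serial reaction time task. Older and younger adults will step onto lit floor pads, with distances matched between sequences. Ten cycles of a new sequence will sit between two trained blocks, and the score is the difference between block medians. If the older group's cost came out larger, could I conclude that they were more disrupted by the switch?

Longer steps in the new sequence would be most people's concern, but distances are matched. I'm more uneasy about treating everything in a block as one kind of trial. A mixed class yields an average that depends on its mixture. Yeast catalogues of unstable transcripts have this trouble: possibly misclassified entries lend the average profile a feature that confirmed members lack.

My doubtful entries are late transfer and early return trials. In young adults, gaze suggests adaptation within two or three cycles and comparable readjustment, so block contrasts probably underestimate disruption twice over. Both groups might stumble equally, with the younger simply adapting sooner. For stepping and older people, I can only suspect this.

I'll plot median correct step time per cycle, and prespecify initial cost as the first two transfer cycles minus the final training cycles. I'll score drift-corrected adaptation and recovery separately. Greater disruption should appear in the initial cost, while slower adaptation should appear as similar peaks with different declines.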